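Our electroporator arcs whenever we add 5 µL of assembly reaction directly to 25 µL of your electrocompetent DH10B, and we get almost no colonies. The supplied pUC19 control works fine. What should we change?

The arcing is almost certainly caused by salt in the assembly mix. Adding 5 µL to 25 µL of cells makes the sample too conductive, and an arc kills most of the cells. The pUC19 control contains very little salt, so its success suggests that the cells and instrument are fine.

Dilute the reaction threefold in nuclease-free water and add just 1 µL to 25 µL of cells. That cuts the salt fifteenfold and usually gives plenty of colonies for routine cloning. For a library or difficult assembly, purify the whole reaction on a spin column, elute in 6 to 10 µL of water and use 1 to 2 µL. Drop dialysis on a 0.025 µm membrane floating on water for 20 to 30 minutes also works. Choose the column for ligation mixes containing PEG, which lowers efficiency even without arcing.

Thaw the cells on ice and use a fresh, chilled 1 mm cuvette. Tap out bubbles and dry the outside, then pulse at 1.8 kV, 25 µF and 200 Ω. A time constant of roughly 4 to 5 ms is good, while a much shorter one suggests that salt remains. Immediately add 975 µL of warm SOC and shake for an hour at 37 °C. Plate 100 µL, then spin down the remainder and plate that too.

If the pulse is normal but colonies are still scarce, transform pUC19 alone and pUC19 mixed with the same amount of your diluted or cleaned reaction, plating both on ampicillin. A large drop with the mixture means something is still inhibiting transformation, so purify further. Similar counts point to the construct, so check the antibiotic, fragment quality and overlaps or overhangs, and try about a 2:1 molar ratio of insert to vector.

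If you only need a few clones and have chemically competent cells available, you can also heat shock 2 to 5 µL of the untreated reaction with 50 µL of those cells.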